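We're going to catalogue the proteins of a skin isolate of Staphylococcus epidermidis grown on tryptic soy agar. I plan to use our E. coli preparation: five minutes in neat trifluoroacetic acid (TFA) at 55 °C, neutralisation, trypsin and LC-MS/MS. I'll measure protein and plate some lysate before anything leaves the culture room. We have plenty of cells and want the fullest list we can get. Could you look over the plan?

Compare TFA with bead-beating before you commit. In at least one staphylococcal strain, TFA gives far fewer peptide identifications despite leaving no colonies and giving ordinary protein readings, so both your checks could miss a loss. Whether your species is affected is not established.

Split one harvest, ideally into three portions per method, each equivalent to 2 mL at OD600 = 1. Wash them in PBS.

For the acid arm, add 50 µL TFA, hold for 5 minutes at 55 °C and neutralise with 450 µL of 2 M Tris base.

For the other, add 500 µL buffered 8 M urea without heating. Beat with 0.1 mm silica beads for three 45-second cycles at 6.5 m/s, with 90-second rests. Spin for 5 minutes at 10,000 × g and keep the supernatant.

Confirm inactivation by plating, digest both sets on magnetic SP3 beads and desalt. Inject equal peptide amounts with identical acquisition and match-between-runs off, so that runs cannot borrow identifications.

Keep TFA if peptide identifications are comparable. If it gives clearly fewer, build the catalogue with bead-beating.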